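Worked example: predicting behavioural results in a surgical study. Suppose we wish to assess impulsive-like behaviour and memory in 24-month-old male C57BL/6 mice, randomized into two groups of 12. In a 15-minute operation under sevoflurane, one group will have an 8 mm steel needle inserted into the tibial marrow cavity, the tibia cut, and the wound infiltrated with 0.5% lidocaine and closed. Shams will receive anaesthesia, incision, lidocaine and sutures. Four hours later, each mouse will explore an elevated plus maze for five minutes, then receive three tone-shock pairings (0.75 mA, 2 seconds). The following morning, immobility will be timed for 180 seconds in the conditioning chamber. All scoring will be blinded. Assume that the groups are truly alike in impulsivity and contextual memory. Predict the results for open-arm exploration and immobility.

The groups will probably score differently despite being alike in impulsivity and memory. Expect the fractured mice to make fewer open-arm entries, travel less on those arms and spend more time immobile the next morning.

Both tests infer mental state from movement, so the question is whether the leg will still hinder movement at these times. At four hours it almost certainly will. Infiltrated lidocaine lasts roughly an hour or two and does little for deep bone pain, and these very old mice receive no other analgesia. The pin stabilizes the tibia, but guarding and reduced weight bearing last for days. Shams share the anaesthetic and incision but have no bone injury, so the handicap falls mainly on one group.

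In the maze, entries into both open and closed arms should fall. Percentage open-arm time is less predictable, because a mouse that barely moves accumulates time wherever it stops. The following morning, keeping still to spare a sore leg will be counted along with fear-related freezing. The surgical group could thus appear less impulsive and better at remembering. Blinding cannot prevent this, because the difference in movement is real.

To measure the intended traits, provide adequate analgesia on the same schedule to both groups and delay testing until gait and open-field activity are comparable. Record closed-arm entries, pre-shock immobility and immobility in a different chamber to check that any remaining difference is specific to the trait being tested.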